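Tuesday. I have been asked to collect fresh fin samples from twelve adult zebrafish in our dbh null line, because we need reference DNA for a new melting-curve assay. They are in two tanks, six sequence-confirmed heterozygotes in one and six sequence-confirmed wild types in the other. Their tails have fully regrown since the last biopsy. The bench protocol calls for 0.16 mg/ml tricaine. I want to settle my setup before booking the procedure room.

The gene name makes me pause, since homozygous dbh adults often die after that concentration. If these were unsorted fish that might include homozygotes, I would use 0.08 mg/ml for everyone from the outset. But all twelve have been sequenced, and each has a functional copy. Wild types take the ordinary dose, and no trouble has been reported in heterozygotes. I will follow the bench protocol, putting 10 ml of buffered 4 mg/ml stock into 240 ml of system water, then clipping the fish singly and watching each recover in clean water.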